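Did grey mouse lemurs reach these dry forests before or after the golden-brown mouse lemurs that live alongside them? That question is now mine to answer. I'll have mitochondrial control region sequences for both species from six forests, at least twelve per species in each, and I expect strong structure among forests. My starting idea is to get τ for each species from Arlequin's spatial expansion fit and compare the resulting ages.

I could end up comparing one species' older peak with the other's younger one. In strongly structured grey mouse lemurs with two nonzero mismatch peaks, the fit passes while capturing just one, and τ settles on whichever dominates a site, shifting dates severalfold.

Why would sites differ like that? Possibly they share two expansions and keep different peaks by chance, though secondary contact between old lineages could also produce an older peak. My next move doesn't depend on which is right.

For each species, I'll superimpose observed and fitted distributions, forest by forest where there is variation, and then pooled. I can't assume the golden-brown lemurs behave alike, so their plots must speak for them. If a nonzero peak escapes the pooled fit and recurs within forests, I'll list both peaks and each forest's τ against them. Before interpreting anything, I'll simulate successive expansions timed from those peaks, simply to see whether they could yield such curves.

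The species comparison will then show a provisional age range for every recurring peak, with no averaged τ.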